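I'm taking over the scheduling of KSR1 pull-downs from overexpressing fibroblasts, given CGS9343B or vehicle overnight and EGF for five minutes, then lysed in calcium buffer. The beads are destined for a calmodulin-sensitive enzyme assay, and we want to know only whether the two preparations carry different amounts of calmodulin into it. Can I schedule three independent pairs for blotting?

Two stimulated samples with no baseline make me pause. If a stimulus breaks up a complex and a drug prevents that, the drug appears to have increased binding. That is likely here, since EGF frees calmodulin from KSR1 and CGS9343B holds binding near its unchanged resting level, right through precipitation.

But this misleads only someone who is explaining the difference. Our question is what the beads carry. Retained calmodulin and newly recruited calmodulin would both enter the assay, and resting samples couldn't change the amount that I measure.

I'll book the three pairs as proposed. I'll keep 1 mM calcium throughout lysis and washing, measure calmodulin per unit of KSR1, and report the difference with its uncertainty, whichever preparation has more.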